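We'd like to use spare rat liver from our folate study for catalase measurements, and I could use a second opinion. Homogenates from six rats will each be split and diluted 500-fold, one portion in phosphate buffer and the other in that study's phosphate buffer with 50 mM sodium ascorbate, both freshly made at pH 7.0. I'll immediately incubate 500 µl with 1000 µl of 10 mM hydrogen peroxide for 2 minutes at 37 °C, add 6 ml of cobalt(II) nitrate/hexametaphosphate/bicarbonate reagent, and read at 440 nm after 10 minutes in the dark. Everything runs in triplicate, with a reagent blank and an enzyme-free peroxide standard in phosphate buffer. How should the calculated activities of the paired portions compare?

I start with what absorbs at 440 nm. Leftover peroxide oxidises cobalt(II) to a green carbonato-cobalt(III) complex, so catalase is inferred from missing colour. Anything that removes peroxide or reduces cobalt(III) will therefore count as enzyme.

Ascorbate can do both, so I compare amounts. Each tube receives 10 µmol of peroxide, and the ascorbate portion brings about 25 µmol of ascorbate. Both are two-electron reagents, making that a 2.5-fold excess of reductant. Their direct reaction may be incomplete in two minutes, depending on trace metals, but the remaining ascorbate then has ten minutes to reduce cobalt(III) as it forms. With no catalase at all, I would still expect a pale tube, apparently showing nearly complete peroxide breakdown. The phosphate-only standard and reagent blank would not reveal this.

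Could inhibition of catalase by ascorbate pull the other way? It could lower the true activity, but any peroxide spared would still fail to give its colour. The liver's own reductants and protein are too dilute at 500-fold to matter, and are shared by both portions.

I therefore expect the ascorbate portions to show falsely much higher activities, probably with absorbances so near the blank that the calculation becomes meaningless. I would use the plain phosphate portions, and confirm the interference with enzyme-free peroxide plus ascorbate buffer. A matched standard cannot rescue an assay with almost no colour left, so any liver already in ascorbate needs desalting first, bearing in mind that some inhibition may persist.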